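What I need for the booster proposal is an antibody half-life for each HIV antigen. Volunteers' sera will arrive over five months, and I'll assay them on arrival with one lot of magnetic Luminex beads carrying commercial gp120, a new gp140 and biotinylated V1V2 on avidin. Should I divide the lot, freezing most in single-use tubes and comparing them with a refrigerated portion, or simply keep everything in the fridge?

A half-life comes from a slope, and any bead drift will go straight into mine. Weeks at 4°C can lift some antigens' signals and depress others, so I could make a response look either durable or fleeting. V1V2 worries me most because it is biotinylated. A single scaling factor per plate can't undo shifts that differ by antigen.

That argues for dividing the lot on coupling day. I'll block and suspend it in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, and move most straight to −80°C. Such beads withstand one thaw, but I still have to establish that freezing keeps mine steadier.

After 24 hours, I'll put frozen and refrigerated beads on one plate with triplicate dilutions of freshly thawed control serum. Disagreement beyond the replicate scatter would suggest freezing damage. At week five I'll repeat this with a new coupling alongside, to show whether either stock has moved.

I'm splitting the lot, charting each antigen's control throughout, and fitting half-lives from frozen-bead readings if those beads hold better.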